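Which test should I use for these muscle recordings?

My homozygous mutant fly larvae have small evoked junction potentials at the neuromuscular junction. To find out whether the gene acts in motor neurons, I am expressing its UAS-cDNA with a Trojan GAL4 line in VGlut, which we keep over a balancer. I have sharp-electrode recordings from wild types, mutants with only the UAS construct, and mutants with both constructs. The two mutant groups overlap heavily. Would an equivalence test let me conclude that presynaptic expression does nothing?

No test on those groups can support that conclusion, because your mutant groups differ in two ways. One expresses the cDNA, and that same group carries an insertion in VGlut. Trojan cassettes generally truncate the host gene's product, and this host loads glutamate into the vesicles whose release you are recording. Losing one copy might do little in a healthy larva yet weaken a mutant synapse considerably. Your cDNA could be making up that loss without your seeing any net change.

Here is how to find out.

1. Confirm the insertion site and whether the line is homozygous lethal. Treat a disruptive VGlut insertion as a second mutation.
2. Most importantly, record from homozygous mutants with one driver copy and no cDNA (D). Interleave them with wild types (W) and mutants with one copy of each construct (R). Match the driver chromosome and any reporter between D and R, and keep the muscle and saline constant.
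3. Average the amplitudes within each larva, then estimate the difference in group means, R − D, with its confidence interval. The fraction recovered is (R − D)/(W − D). Any equivalence test belongs on R versus D.
4. If possible, record plain mutants (M) as well. D − M measures the driver's effect, and comparing your UAS-only larvae with M checks for leak. Wild types carrying the driver will show whether it acts alone.
5. Repeat with an independent motor neuron driver, after checking its insertion site and its expression elsewhere.

I do not know whether this driver modifies your mutant. If D and M agree within a tight interval, a driverless baseline will do. If they differ, you would need an independent VGlut allele to separate gene dosage from GAL4 or linked variants. Remember also that partial recovery might only offset the driver's harm. Until you have D, report simply that normal amplitude was not restored.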